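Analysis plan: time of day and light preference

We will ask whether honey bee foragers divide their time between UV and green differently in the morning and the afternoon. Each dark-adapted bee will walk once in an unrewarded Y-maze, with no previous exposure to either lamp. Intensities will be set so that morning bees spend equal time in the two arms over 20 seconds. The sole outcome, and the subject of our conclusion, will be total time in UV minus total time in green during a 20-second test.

Matching the lamps on time is appropriate for this design. Such a match misleads when UV is set against blue or green and walking honey bees are then scored on first entry or over a shorter period. UV draws only about a third of first entries and, with unfamiliar colours, overtakes about midway. Our outcome is total time over the very window used for calibration, so it already includes both the early deficit and the later gain.

1. We will hold green constant and test several UV intensities in separate groups of morning bees. For each bee, we will calculate D, the seconds in UV minus the seconds in green over the full 20 seconds.

2. We will select the intensity at which mean D is zero, confirm it in fresh morning bees, and lock the settings. Calibration animals will not enter the main analysis.

3. We will set the sample size from the spread of D during calibration and the smallest difference we consider biologically interesting.

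4. Morning and afternoon bees will come from the same colonies on the same days. Dark adaptation, temperature and handling will be identical. UV will be on the left in half of each group's trials, and the maze will be cleaned between animals.

5. Every recording will be scored for all 20 seconds, using the calibration's start rule and arm boundaries, by someone unaware of the session. Time in the stem will count towards neither colour.

6. We will fit a linear model of D with time of day, colony, test day and UV side as predictors. The measured morning group will be the reference.

7. We will report the afternoon-minus-morning difference with its 95% confidence interval. If the interval includes zero, we will report no detected change. Otherwise, we will conclude that afternoon bees shift their time towards UV if the difference is positive, or towards green if it is negative.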